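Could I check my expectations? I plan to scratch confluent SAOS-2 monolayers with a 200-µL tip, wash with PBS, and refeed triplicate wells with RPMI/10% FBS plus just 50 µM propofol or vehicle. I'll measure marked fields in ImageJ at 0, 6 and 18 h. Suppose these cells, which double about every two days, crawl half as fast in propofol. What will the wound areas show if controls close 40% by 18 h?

A scratch closes mainly because cells at its edges spread and crawl into the gap. With two roughly parallel edges, the area covered is proportional to the distance they travel, so half the speed should give about half the closure at each time point.

Division can also help fill the gap, which makes me wonder whether an effect of propofol on growth could distort that. With a two-day doubling time, cell number could rise by at most about 9% at 6 h and 30% at 18 h. The real increase will be smaller in a crowded monolayer, and most new cells will sit well behind the edge. Suppose, generously, that division supplied 10 of the controls' 40 percentage points. Halving the crawling would then give 25% closure if division carried on normally, or 15% if propofol stopped it completely. Both are well short of 40%, so over this short run division could only shift the size of the difference modestly.

You should therefore see clearly wider wounds with propofol. At 18 h, expect roughly 20% closure, leaving about 80% of the starting area open against 60% in controls. If the edges advance steadily, the 6 h figures will be roughly 93% open against 87%, a gap that may be hard to resolve with triplicates. Normalise each marked field to its own 0 h area and use 18 h as your main comparison.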